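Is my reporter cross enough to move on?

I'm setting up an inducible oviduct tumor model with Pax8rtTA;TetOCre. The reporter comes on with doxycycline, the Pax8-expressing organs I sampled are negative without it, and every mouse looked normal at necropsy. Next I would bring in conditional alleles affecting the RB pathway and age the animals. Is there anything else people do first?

Yes, look at the thymus of mice that never received doxycycline. This driver recombines in thymic epithelium on its own, and a tissue list based on Pax8 overlooks that. Always include places where your alleles could cause disease.

Normal necropsies offer little reassurance, since a reporter doesn't make cells divide. Losing RB family function does: freed E2F raises Foxn1, and the growing thymus can fatally restrict breathing in a couple of months.

Start with about six treated and six untreated reporters of matching age. Co-stain thymus sections for EpCAM, then divide labeled epithelial cells by total epithelial cells. Whole-organ measurements bury the signal under thymocytes. Published evidence is limited, so your own colony's numbers matter.

If there is labeling, follow a pilot of your actual genotype, on and off drug, to the planned endpoint. Watch breathing and check thymus weight and histology against Cre-negative littermates. Rb1 deletion alone may be milder because p107 and p130 can compensate.

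Should overgrowth appear, finish earlier, validate an Ovgp1-based driver, or graft organoids recombined in culture. Reducing doxycycline won't help.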